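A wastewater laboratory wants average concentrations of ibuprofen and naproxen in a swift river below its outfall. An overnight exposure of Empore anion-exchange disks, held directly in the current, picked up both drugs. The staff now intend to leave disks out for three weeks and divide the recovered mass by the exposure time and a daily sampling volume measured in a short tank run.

Scaling up the short run would probably understate concentrations, if the disks could be processed at all. It assumes that they stay intact and keep collecting at their starting rate.

An intact disk gains drug in proportion to water concentration C and loses it in proportion to its load M, so dM/dt = RsC − kM. At steady C, this gives M = M∞(1 − exp(−kt)). Only early on does that reduce to C = M/(Rs × t).

Bare disks in fast water can start deteriorating after about a week, which invalidates the model and hampers extraction. Limit them to screening for one to four days. For averages, add a 0.2 µm polyethersulfone membrane and recalibrate in regularly renewed, spiked river water. Fit k, regress mass on time up to ln(2)/k, and divide the slope by mean concentration to obtain Rs.

That half-time can be just six days despite the cover, so split the three weeks into deployments within the linear window. These timings come from limited herbicide experience. Check spare disks on site, and measure drug recovery and retention in the membrane.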